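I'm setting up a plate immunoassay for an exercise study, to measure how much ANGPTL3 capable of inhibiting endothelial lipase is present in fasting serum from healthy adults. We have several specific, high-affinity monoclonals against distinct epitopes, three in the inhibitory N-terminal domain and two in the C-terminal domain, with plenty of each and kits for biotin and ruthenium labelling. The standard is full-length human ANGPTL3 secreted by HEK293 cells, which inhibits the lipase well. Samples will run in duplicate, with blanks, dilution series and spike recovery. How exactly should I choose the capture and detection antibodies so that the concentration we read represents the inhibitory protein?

The obvious choice is a sandwich of two different N-terminal antibodies. Furin-type cleavage separates the domains, and the N-terminal fragment remains inhibitory, so any pair involving a C-terminal antibody would miss active material. That removes two of the five antibodies.

However, carrying the inhibitory sequence does not make a molecule inhibitory. The N-terminal coiled coil assembles ANGPTL3 into trimers, and inhibition is expected to depend on that assembly. Two antibodies against different epitopes can count a lone chain as readily as an assembled one. The HEK293 standard inhibits well and is presumably largely oligomeric, but serum need not share that composition. If it contains many inactive monomers, a conventional sandwich would overstate inhibitory protein while duplicates, dilution series and spike recovery all looked satisfactory.

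Using one monoclonal on both sides addresses this. A monomer has a single copy of the epitope, which the capture antibody occupies, whereas an oligomer has spare copies for detection. An N-terminal epitope also retains cleaved oligomers. Complexes with ANGPTL8 could contribute signal, but fasting keeps ANGPTL8 low and makes this a smaller concern. Steric hindrance could prevent two copies of an antibody from binding together, although having three candidates makes complete failure less likely.

The best choice is therefore the same N-terminal monoclonal for capture and detection, with one aliquot biotinylated and another labelled with ruthenium. Try each of the three against itself in a nondenaturing buffer. Before running the study, separate the standard and pooled serum by size exclusion, and keep the antibody whose signal follows the oligomeric fractions with ANGPTL3-dependent lipase inhibition and ignores any monomer. It is quite certain that this format selects for multimers, but less certain how much monomer these sera contain. Report the result as oligomeric ANGPTL3 in equivalents of the standard, a proxy for inhibitory protein.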